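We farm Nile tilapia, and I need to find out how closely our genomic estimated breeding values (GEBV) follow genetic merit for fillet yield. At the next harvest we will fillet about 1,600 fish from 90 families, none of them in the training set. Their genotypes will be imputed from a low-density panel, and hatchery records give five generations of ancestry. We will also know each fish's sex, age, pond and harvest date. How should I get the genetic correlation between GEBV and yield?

A GEBV is a sum of additive marker effects, so its expected heritability is 1 when the genotypes and pedigree are correct. That tempts people to fix its residual variance near zero. Yet in beef cattle with imputed genotypes and recorded pedigrees, the estimate can be as low as about 0.4, although some populations stay near 1. Whether tilapia show a shortfall is unsettled, so assume neither outcome and let the model estimate it. This costs at most two extra parameters.

1. Keep the training fish out, and remove any fish whose genotypes contradict their recorded parents.
2. Build the pedigree relationship matrix. You want at least three ancestral generations, so use all five.
3. Pre-adjust fillet yield for sex and age. Form contemporary groups from pond and harvest date, and discard groups containing one record.
4. Fit GEBV and yield together by bivariate REML, with a mean for the GEBV and contemporary group for yield.
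5. Estimate both additive variances, their covariance and both residual variances. Leaving the GEBV residual free is the essential step, because it reveals variation that does not follow the pedigree. Estimate the residual covariance too, since the same fish supply both values.
6. Divide the additive covariance by the square root of the product of the additive variances to get the genetic correlation. Divide the GEBV's additive variance by the sum of its additive and residual variances to get its heritability.
7. Read that heritability with its standard error. A precise value near 1 means a near-zero residual is adequate. For one clearly below 1, look into parentage, fin-clip identity, imputation and links among families before naming a cause.

For this harvest, run the model with both residual variances and their covariance free, and give your breeders the genetic correlation and GEBV heritability together, each with its standard error.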